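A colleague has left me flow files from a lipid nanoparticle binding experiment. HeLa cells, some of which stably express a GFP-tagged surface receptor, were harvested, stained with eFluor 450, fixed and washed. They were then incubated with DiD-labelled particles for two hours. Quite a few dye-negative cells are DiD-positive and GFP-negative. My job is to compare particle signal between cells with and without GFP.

I can use the standard singlet and viability gates and compare median DiD between the GFP groups. Particle-positive, reporter-negative events deserve extra suspicion when living cells have spent hours with lipid nanoparticles, since damaged, poorly expressing cells can drop in forward scatter yet pass eFluor 450. Then I would back-gate and check with propidium iodide and Annexin V. These cells were stained and fixed before meeting any particles, so their viability label and GFP status were already set. I will read the GFP-negative group's signal as baseline binding.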